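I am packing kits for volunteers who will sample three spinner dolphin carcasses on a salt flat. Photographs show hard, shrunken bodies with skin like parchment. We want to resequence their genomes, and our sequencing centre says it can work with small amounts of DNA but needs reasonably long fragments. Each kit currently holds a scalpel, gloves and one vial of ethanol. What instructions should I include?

Most teams would drop skin into the vial and pick the most concentrated extract. With mummified dolphins, that can select plentiful but shattered DNA, because yield hardly tracks integrity.

Add bags and a cooler. Alongside the skin, have volunteers take several portions of deep back muscle to allow for its low yield. These should be frozen at −20 °C without ethanol. Protected from the elements, muscle often retains longer fragments.

This advantage has not appeared in all laboratories, so measure fragment sizes from both tissues before ordering libraries.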